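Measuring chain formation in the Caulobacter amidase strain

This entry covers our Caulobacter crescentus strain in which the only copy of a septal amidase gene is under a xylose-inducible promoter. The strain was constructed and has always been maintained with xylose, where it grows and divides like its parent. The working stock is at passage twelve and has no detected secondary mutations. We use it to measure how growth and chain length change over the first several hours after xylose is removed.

Passage history matters when cells have been propagated without their amidase, because they can adapt within about five passages even though sequencing finds no suppressor. These cells have had the enzyme throughout, so they have had no deficiency to adapt to. Use the working stock in the standard assay, with no rebuilding or passage series.

1. Grow three cultures from separate colonies with xylose to early exponential phase, so that replicates begin in a similar state.

2. Wash each culture and split it into media with and without xylose. The induced half controls for handling.

3. Treat the parent identically to reveal any effect of the sugar itself.

4. Read optical density and take phase-contrast images at the start and hourly. Existing enzyme takes time to disappear, so a single early sample could miss the defect.

5. Mount cells gently and count all chain lengths, noting clumps, because rough pipetting can break chains.

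6. Report growth and chain-length distributions against time since withdrawal. Describe them as effects of depletion, since some enzyme may remain.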